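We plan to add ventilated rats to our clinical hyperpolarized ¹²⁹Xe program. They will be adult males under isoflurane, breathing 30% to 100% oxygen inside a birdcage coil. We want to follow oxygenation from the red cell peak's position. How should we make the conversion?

You are taking a readout into a new species, and any conversion you bring along will assume the old species' behavior. Microscopists meet this when they change calcium indicators: a faster one can give smaller peaks, so inherited norms make healthy animals look impaired.

Your inherited norm says that the shift rises with saturation and then stops. In pigs it falls instead, apparently by another 2 ppm between 40% and 100% oxygen, when hemoglobin is already saturated. Rats reportedly share that direction, so you could mistake improving oxygenation for deterioration.

Calibrate in rats, without borrowing the pig slope or assuming a plateau. Use several oxygen levels in random order, waiting about 20 minutes at each and keeping inflation fixed. Check that the membrane peak stays still, as it does in pigs, and fit the red cell shift against arterial oxygen pressure taken just before each scan.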